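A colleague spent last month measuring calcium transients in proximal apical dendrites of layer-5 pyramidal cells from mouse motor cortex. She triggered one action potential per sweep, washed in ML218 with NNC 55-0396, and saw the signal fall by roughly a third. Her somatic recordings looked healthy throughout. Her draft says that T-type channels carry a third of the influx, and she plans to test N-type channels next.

The draft's claim is premature. These drugs can lower the dendritic spike, probably reducing entry through other channels too, even when the soma looks normal. Because labs disagree, she should check spike height and width at her imaging site with voltage dye for every blocker. Until then, that third is only "drug-sensitive."

N-type block can instead raise calcium, because lost BK potassium current broadens the spike. If she sees either sign, she should retest after 1 μM iberiotoxin and calculate 1 − (calcium with both drugs)/(calcium with iberiotoxin), which applies to the broadened spike.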